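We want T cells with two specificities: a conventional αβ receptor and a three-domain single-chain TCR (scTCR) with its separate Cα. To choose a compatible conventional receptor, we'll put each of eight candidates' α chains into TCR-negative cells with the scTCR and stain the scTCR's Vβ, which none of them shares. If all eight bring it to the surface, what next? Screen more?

More would probably look the same. You are scoring each component away from its proper partner, and such tests reveal what can stick together, while exaggerating what will. Your finished cells would offer each α its own β, and offer the scTCR its Cα. Nearly any lone α rescues an scTCR, so you risk throwing out eight workable receptors.

Retest each α with its full-length β and rank the remaining scTCR Vβ signal. Then add Cα and use cognate multimer to see how much intended binding survives, since Vβ no longer distinguishes wrong assembly from right.

Check the scTCR's own vulnerability too. Silence it with a CDR3α point mutation that preserves surface expression, and see whether intact parental α restores multimer binding, which demonstrates Vα replacement. Reject a receptor or the scTCR only for mispairing that persists against β and Cα.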